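Light-driven cAMP production is meant to reveal where in a cell the messenger acts. I read that in mutant brain organoids, prolonged activation suppresses excess ventral progenitors whether the enzyme sits in cilia or cytosol. Sustained output possibly swamps the separation. My general lesson is that oversupply can make unlike things perform alike.

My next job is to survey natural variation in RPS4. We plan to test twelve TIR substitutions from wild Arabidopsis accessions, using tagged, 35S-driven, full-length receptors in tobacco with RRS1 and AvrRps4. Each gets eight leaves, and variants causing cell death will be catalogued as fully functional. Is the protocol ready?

I would again be seeking differences under generous supply. Receptor variants replace the two compartments, and dead tissue replaces the organoid response, so my catalogue could overstate function. The pair does hide some suppressor defects, through abundance or perhaps different signalling by the intact complex. For natural variants, that is a suspicion to check.

Dimming the light has no proven counterpart here. The known check is to express each variant alone in the autoactive TIR fragment, residues 1–250. I'll add that, with wild-type fragment and GFP on each leaf, blot both formats before collapse, and score at three days. Reproducibly reduced death in either format, despite normal protein, means impairment. I'll record fragment-only failures as signalling defects awaiting genetic confirmation.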